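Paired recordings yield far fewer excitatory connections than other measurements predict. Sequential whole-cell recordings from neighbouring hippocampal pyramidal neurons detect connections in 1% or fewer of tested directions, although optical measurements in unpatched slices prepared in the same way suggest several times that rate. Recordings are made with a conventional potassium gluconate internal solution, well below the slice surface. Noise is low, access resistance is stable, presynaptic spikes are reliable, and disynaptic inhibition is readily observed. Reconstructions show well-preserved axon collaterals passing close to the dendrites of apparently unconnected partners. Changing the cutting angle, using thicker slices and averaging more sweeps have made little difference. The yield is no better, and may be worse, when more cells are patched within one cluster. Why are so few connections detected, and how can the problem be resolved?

The likeliest cause is that patching itself suppresses transmission. Conventional internal contains ATP and GTP, which are expelled under positive pressure. The mechanism is unproven, but ATP is rapidly converted to adenosine, which can silence excitatory terminals through presynaptic A1 receptors. Each additional pipette adds more, while recordings look healthy and disynaptic inhibition can persist.

1. Interleave standard and ATP/GTP-free internal in separate, matched slices, watching for rundown. Distinguishing 1% from 4% takes roughly 500 tested directions per condition.
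2. For a quicker check, monitor a field EPSP while advancing a pressurised pipette nearby. Depression with increased paired-pulse facilitation, prevented by omitting nucleotides or adding 100 to 200 nM DPCPX, would support the mechanism.
3. Use minimal pressure, approach quickly and avoid repeated passes. For longer recordings, fill tips with nucleotide-free internal and backfill with the usual solution, though they gradually mix.
4. Allow 10 to 20 minutes after the last approach, although recovery may be incomplete, then test with brief trains, which reveal connections with low release probability.
5. If yield remains low, try mapping in DPCPX. The antagonist also removes endogenous adenosine tone, so strengths will be overestimated, and CA3 may burst.

If nucleotide-free solution also depresses the field, suspect potassium or mechanical disturbance, and reduce pressure and tip size. If neither field nor yield depends on the solution, consider presynaptic dialysis and stimulate in loose-patch mode. Should that also fail, verify optically identified connections by patching without nucleotides, because off-target or polysynaptic activation can inflate optical estimates.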